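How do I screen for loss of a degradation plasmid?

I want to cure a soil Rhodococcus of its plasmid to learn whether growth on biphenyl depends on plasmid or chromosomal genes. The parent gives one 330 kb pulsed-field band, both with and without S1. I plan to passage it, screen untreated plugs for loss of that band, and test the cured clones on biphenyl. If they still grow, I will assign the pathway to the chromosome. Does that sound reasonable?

Your conclusion depends on the parent having only one plasmid, and the gel shows only that it has at least one. A circle of about 330 kb could remain in the untreated well and merge with the visible band after S1. A clone keeping that circle would pass your screen, and you could wrongly assign its genes to the chromosome.

Take an inventory of the parent before curing it.

1. Compare matched loads with and without S1. A heavier treated band is suggestive, though copy number and loading prevent a firm count.
2. Sequence it and account for every contig outside the chromosome and known plasmid, especially any with replication genes. High coverage does not do this for you.
3. Confirm possible circles with outward-facing primers and sequence across each join.
4. Most importantly, blot both lanes with the wells left on, using a unique probe for each replicon and checking that none cross-hybridizes. A trapped circle lights up the untreated well and the treated band. A borrowed replication probe could miss a divergent plasmid.
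5. Check topology, since signal in both bands can also come from a circle. Cut each plasmid at a single site well clear of its putative ends. Circles give one full-length product, and linear plasmids give two smaller ones, though one probe may see only one. A retained circle should also stay in the well after a digest that cuts the chromosome but spares the circle.
6. Assign each replicon a gel position. A linear plasmid may assemble below its true length, so unequal contigs can belong to the same band.

Then locate the biphenyl genes in the validated assembly, and screen your clones for each replicon separately, including an S1 lane. Interpret growth according to which replicons each clone has actually lost.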